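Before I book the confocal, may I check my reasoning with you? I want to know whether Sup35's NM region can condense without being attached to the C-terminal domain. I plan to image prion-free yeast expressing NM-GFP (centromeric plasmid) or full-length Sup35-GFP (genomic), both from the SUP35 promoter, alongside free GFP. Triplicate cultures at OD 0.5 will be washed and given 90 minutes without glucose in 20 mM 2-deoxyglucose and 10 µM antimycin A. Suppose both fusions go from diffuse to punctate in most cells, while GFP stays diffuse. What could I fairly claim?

You could fairly claim that NM is sufficient to take GFP into condensates in energy-depleted yeast, without being attached to the C-terminal domain.

Free GFP staying diffuse argues against the tag or general cytoplasmic compaction making the puncta, and the full-length fusion shows that the treatment worked. Starting with diffuse signal in prion-free cells makes pre-existing prion aggregates an unlikely explanation. A centromeric plasmid can give a few copies, but with the native promoter and a response in most cells, I wouldn't put this down to overexpression.

I do wonder about the untagged Sup35 still in the plasmid strain, since NM-GFP could join condensates that it forms. That would matter if you claimed that NM nucleates them unaided, which would call for purified protein or a strain whose genomic copy encodes only the C-terminal domain. Your question is whether NM must be attached to that domain, though, and it is unattached either way.

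So book the confocal, and describe the result as NM condensing in cells that also contain endogenous Sup35.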